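How often does a mutant lose only what it was meant to lose? I have been reading about starved *Zymomonas* bacteria, whose ATP rises after an acid pulse. Deleting ATP synthase's catalytic part abolishes the rise, but also impairs other routes to ATP, for unknown reasons. The synthase can get too much credit.

Similarly, an influenza polymerase mutant made to stop binding RNA caps moves faster through the nucleus, probably partly because it also loses hold of a host enzyme. Both mutants hide a second defect behind the advertised one.

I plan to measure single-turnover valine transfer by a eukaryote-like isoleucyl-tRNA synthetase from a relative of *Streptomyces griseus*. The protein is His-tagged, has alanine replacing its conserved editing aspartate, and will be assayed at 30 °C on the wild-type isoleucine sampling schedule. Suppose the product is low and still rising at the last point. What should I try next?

I too would be trusting a targeted change to spare everything else, although one protein's functions depend on shared structure. Editing is my intended loss, and transfer corresponds to the other ATP routes or the host contact. I could mistake a sluggish mutant for discrimination against valine.

This distant substitution slows transfer roughly threefold in *S. griseus*, though not in *E. coli*, and nobody knows why. For my enzyme that is only a suspicion, so I'll sample at three and forty wild-type half-lives. The background-corrected early-to-late ratio should be 0.88 if the rate is unchanged, or 0.5 if threefold slower. Then I'll stretch the schedule to reach the plateau, and compare valine with isoleucine in the mutant itself.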